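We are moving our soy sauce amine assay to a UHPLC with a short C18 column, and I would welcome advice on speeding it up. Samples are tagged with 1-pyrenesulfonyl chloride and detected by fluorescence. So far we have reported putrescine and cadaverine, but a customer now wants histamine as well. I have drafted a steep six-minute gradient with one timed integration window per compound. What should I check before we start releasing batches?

The single window for histamine catches my eye. With this tag, histamine can form three excimer-emitting products of identical, doubly labelled mass that elute far apart, whereas your linear diamines form one apiece. Changing instruments will not remove products made in the vial, and a steep gradient may push the last one under cadaverine, raising its apparent level.

Start with a generous gradient and no windows. Inject a reagent blank, then each amine on its own at several strengths, using 350 nm excitation and 486 nm emission. Mark all peaks that scale with histamine and verify their excimer spectra. Expect two early ones and another right after cadaverine, although the evidence is slim and your column may differ.

Shorten the run only while that close pair keeps Rs ≥ 1.5, where Rs = 2(t2 − t1)/(w1 + w2), using retention times and baseline widths.

Have the software sum the histamine peaks as a group in calibrants and samples, so shifting proportions matter less. Before release, check spike recovery and slopes in sauce, and use standard addition if the matrix changes the slope.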